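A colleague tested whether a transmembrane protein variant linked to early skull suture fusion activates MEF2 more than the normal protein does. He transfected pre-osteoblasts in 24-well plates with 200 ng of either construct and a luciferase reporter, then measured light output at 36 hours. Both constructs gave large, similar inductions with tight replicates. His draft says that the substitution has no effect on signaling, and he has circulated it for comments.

Repeat the transfection and collect lysates about 9 hours after the mix goes on, starting with 100 ng of construct and 100 ng of reporter. A generous dose left for 36 hours may bring both proteins to the system's maximum output, where a gap of around threefold can vanish. Tight replicates cannot exclude this, and an indirect route from membrane to nucleus does not by itself justify the long incubation.

If cells permit, add a 24-hour series of twofold dose steps from roughly 6 ng up to the plateau. Hold reporter constant and balance the DNA with a neutral plasmid. Merely halving the original dose could leave it saturated.

Express every signal relative to its time-matched neutral control, and report mutant over normal for each dose and time without pooling. Confirm equal protein by immunoblot under those conditions. A gap that is present early and at low doses but closes at high doses would support greater potency.

The suggested hour is not an established optimum, so extend it if induction is marginal. Meanwhile, withdraw the claim of no effect.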